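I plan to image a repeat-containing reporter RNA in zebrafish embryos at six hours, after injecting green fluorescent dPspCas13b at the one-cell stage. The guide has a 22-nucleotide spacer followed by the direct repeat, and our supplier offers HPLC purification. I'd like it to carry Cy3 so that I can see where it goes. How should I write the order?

You are adding something to a molecule that another molecule must recognise, and then expecting it to act like the original. An attachment near a contact surface can spoil the contact while its carrier remains plentiful and in the right place. Even routine additions can surprise us. In yeast, a cell-cycle mutant that relieves defects in finishing mitosis reportedly worsens them when it carries a detection tag, for reasons nobody knows.

Your guide's contact surface is the direct repeat, which the protein holds. Cy3 on its 3′ end can abolish labelling, probably by disturbing folding or recognition. You would have glowing embryos without RNA spots, and might discard a good spacer.

Put the dye on the free spacer end, where it actually improves signal-to-noise over a plain guide. Order 5′-Cy3-spacer-repeat-3′-OH, purified by HPLC, and state that the repeat must stay unmodified. Preassemble about 8.4 µM guide with 5.6 µM protein and inject about 1 nL. Pilot it beside unmodified and non-targeting guides, score nuclear puncta in the green channel, and confirm them by single-molecule FISH.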